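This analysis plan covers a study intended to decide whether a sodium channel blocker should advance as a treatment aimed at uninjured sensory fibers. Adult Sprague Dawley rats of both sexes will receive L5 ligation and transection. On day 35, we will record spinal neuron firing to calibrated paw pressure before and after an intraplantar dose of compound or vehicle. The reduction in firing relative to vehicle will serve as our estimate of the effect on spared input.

Day 35 falls after injured L5 axons have returned to the paw. They regenerate around the ligature, conduct from the sciatic nerve by day 14 and reach the foot at roughly days 21 to 28. A compound acting on those fibers could therefore appear to act on spared ones. Confining pressure to L4 territory does not guarantee their exclusion.

The primary analysis will use only animals whose L5 stump and all regrowth have been freed and re-cut at the original injury site just before recording, a step that abolishes evoked L5 input. The surgeon will work under a dissecting microscope and document that the ventral side of the ligature was cleared.

Baselines will be taken after this cut in both treatment arms, because the accompanying loss of almost all spontaneous L5 firing could alter spinal excitability. For each rat, we will subtract post-dose firing from baseline firing, then compare these reductions between compound and vehicle.

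The decision to advance the blocker for spared fibers will rest on that comparison.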